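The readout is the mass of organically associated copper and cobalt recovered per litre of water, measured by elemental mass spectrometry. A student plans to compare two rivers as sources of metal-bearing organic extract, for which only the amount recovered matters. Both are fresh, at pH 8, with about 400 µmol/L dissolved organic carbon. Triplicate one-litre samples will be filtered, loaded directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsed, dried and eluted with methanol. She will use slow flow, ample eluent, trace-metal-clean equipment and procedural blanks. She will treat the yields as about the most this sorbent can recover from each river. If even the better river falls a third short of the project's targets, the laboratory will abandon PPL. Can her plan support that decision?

Abandoning PPL on these results requires both that the yields are measured accurately and that they lie near the sorbent's maximum. A yield one third below target needs a 1.5-fold improvement, so the question is whether any untested condition could provide that much.

Clean equipment and blanks address contamination, triplicates show the scatter, and slow flow and ample methanol address contact time and elution. One litre at 400 µmol/L contains 4.8 mg of carbon, about 0.5% of the sorbent mass, so overloading is unlikely.

The remaining assumption is that direct loading gives the best retention. PPL retains compounds mainly through hydrophobic interactions. At pH 8, the carboxyl groups of river organic matter are ionised, and much of the humic and fulvic material that binds metals is expected to pass through. Acidification to about pH 2 neutralises most of these groups and could plausibly double carbon retention or more.

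More carbon does not necessarily mean more metal, because protons also displace metals from their ligands. However, strongly bound copper can persist under moderate acidification, and cobalt in inert Co(III) complexes can survive lower pH still. The balance between better retention and dissociation is unknown for these rivers and may differ between the metals, so a 1.5-fold gain cannot be excluded. Preserving the native complexes would justify staying at pH 8, but only the amount recovered matters here. Nor does treating both rivers alike help, since the decision depends on an absolute target.

The plan can therefore compare the rivers at their natural pH, but cannot support abandoning PPL. She should first extract splits of each filtered water at pH 8, about pH 4 and pH 2, with matching blanks, and measure copper and cobalt in each eluate. PPL should be abandoned only if the best of these yields still falls clearly short.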